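To measure how well engineered bacteria capture non-infectious virus particles, you might subtract the binding of particles that lack the targeted protein. But those blanks are sticky themselves, probably through sugars on their surface, so the subtraction understates capture.

In RNA interference screens, you check whether a hit lowers reporter expression by comparing it with a non-targeting RNA. That RNA can lower expression too, possibly by silencing a host gene, and a hit that matches it looks innocent. Both blanks do some of what the test sample does.

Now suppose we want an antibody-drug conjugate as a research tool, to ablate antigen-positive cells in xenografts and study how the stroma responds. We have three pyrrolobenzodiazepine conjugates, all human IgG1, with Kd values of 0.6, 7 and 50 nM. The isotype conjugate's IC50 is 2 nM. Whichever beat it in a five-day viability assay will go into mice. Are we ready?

Our blank also produces the measured outcome, so it can hide a real effect. Its killing corresponds to the sticky particles and the lowered reporter. At 2 nM, our weakest binder occupies about 4% of its target, so cells probably die nonspecifically before targeting counts. Yet limited evidence says that such a binder can be the best in tumors, something no cleaner blank would tell you.

So remove that gate. Advance everything that binds specifically after conjugation and internalizes. Compare equimolar doses in mice, isotype included, stepping down threefold until the candidates separate. Follow circulating antibody for at least three weeks, and regrowth for six to seven, before choosing your tool.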